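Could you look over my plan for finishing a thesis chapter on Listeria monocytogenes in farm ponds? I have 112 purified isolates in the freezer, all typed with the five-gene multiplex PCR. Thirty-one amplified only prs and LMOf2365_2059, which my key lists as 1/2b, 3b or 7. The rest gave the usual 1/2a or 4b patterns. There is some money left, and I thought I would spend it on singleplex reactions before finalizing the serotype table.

Spend the money on sequencing those 31 isolates, and treat their serotype as provisional until then. Their pattern also occurs in 4b strains of ST782, which lack LMOf2365_1900, and in 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both turn up in surface water. Singleplex reactions would simply confirm the same gene content.

Run core-genome multilocus sequence typing alongside references of known serotype, and assign each isolate by its cluster. Ignore the software's PCR-serogroup field, which rereads the same markers. True 1/2b belongs to lineage I and 1/2a to lineage II, but ST782 is also lineage I, so identify the clone as well.

Serology on live cultures is an alternative if you use both full panels. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b.

Give the PCR profile, final serotype and supporting method separate columns, and label unchecked isolates "PCR profile IIb, serotype unconfirmed." No general error rate is known, so calculate yours by dividing the number reassigned by the number of these isolates independently checked.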